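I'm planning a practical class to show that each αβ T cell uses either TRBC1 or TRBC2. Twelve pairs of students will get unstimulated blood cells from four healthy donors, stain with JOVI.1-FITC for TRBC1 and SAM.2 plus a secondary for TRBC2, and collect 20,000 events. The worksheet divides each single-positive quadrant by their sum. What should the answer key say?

Best answer: Your worksheet discards whatever fails to stain. That is harmless when both categories are detected equally well, but if one label is fainter, its category loses more members and the other's share swells.

Biology predicts a little over 60% TRBC2. However, anti-TRBC2 clones differ, and indirect SAM.2 staining can leave dim cells among the negatives where JX1.1 separates them. Imagine a tube with 35% TRBC1 and 62% TRBC2 cells, in which only 42% stain for TRBC2. The worksheet returns 55% when it should return 64%, and the plot tells your students that nearly a quarter of T cells use neither chain.

Not every lab sees this, so rehearse with all four donors before writing the key. Include CD3, TCRγδ and a viability dye, and gate live, single αβ T cells. Make sure the secondary doesn't recognise JOVI.1. You want two distinct clusters, with roughly 1–2% double positives and at most 3% double negatives. If double negatives are plentiful while TRBC1 looks sharp, try JX1.1 and check again.

Then rewrite the worksheet to divide by all αβ T cells. Should no TRBC2 stain pass, your healthy, resting cells allow a fallback: provided TRBC1 gives two clean peaks, have students gate in the valley and label the negative fraction "inferred TRBC2".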